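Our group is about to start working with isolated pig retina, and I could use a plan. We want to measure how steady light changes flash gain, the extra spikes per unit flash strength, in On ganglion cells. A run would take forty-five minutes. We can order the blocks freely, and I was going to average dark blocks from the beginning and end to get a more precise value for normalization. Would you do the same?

I would check before averaging. In On parasol cells of isolated peripheral macaque retina, dark gain is slightly below peak and rises toward it after background light. That isn't established for pig, but the same behavior would inflate your denominator.

Record darkness first. In fresh tissue, use two or three fixed flash strengths before and after forty-five dark minutes. Then measure a dim reference, run your backgrounds, and repeat the reference and darkness. Try 0.05 photoisomerizations per rod per second, the reference that works in macaque.

Average if everything agrees within trial variability. If only dark gain after light changes, first try using just the early dark data and following drift with the reference. For other shifts, wait, retest, and exclude those that persist.

The scientist writes back, "What causes the macaque effect, and would a different cause change your advice?"

The expert replies, "One guess is a nonlinear step that suppresses responses in darkness and is relieved by dim light. The check compares elapsed time with light exposure whatever the mechanism, so run it on your first piece."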